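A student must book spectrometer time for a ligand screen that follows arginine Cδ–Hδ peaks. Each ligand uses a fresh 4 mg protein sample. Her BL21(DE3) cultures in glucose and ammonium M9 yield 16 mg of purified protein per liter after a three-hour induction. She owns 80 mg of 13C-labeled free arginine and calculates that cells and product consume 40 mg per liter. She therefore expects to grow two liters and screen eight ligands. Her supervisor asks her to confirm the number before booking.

**1. How many well-labeled samples can she expect?**

She can expect four. Ordinary E. coli needs about twice the calculated arginine, despite feedback inhibition and the supplied carbon and nitrogen. Incorporation is sigmoidal, being low through about 40 mg/L and above 85% at 80–120 mg/L. At 80 mg/L, her stock supports one liter, giving 16 mg of protein.

**2. Could she keep eight samples and simply double the scans?**

No. Halving the dose costs well over half the signal. Signal-to-noise grows with the square root of scan count, so recovering even a twofold loss takes four times as long. She should screen fewer ligands or buy more label.

**3. What should she establish before booking?**

Results vary between laboratories, so she should check a small culture, allowing for the label it uses. Comparing its HSQC with a concentrated unlabeled reference gives an approximate labeled fraction of 0.011 × R/s. Here R is the labeled-to-reference height ratio for an arginine peak, and s is the mean ratio for natural-abundance methyls.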